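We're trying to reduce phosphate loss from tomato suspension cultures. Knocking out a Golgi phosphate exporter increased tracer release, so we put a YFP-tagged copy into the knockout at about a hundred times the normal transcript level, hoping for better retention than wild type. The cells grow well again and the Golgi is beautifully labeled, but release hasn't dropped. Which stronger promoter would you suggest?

Go down to the native promoter. Heavy overexpression can cost cells as much phosphate as deletion, probably because a little exporter reaches the plasma membrane, unnoticed beside the bright Golgi and healthy growth. Make at least two native-promoter lines, verify near-normal transcripts, and measure their fractional release beside wild type, the knockout and your current line. Wild-type release means the fusion works. Then test the strong construct separately against an empty vector in wild-type cells. If release rises there, extra exporter is working against your goal.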